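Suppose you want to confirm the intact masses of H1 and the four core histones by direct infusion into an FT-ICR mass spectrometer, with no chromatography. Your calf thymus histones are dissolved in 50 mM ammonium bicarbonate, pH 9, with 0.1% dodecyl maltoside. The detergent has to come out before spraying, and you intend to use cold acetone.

**1. What would this plan do to the spectra?**

Acetone precipitation from this buffer leaves H1 undetectable, favors H4 and adds satellite peaks at +98 Da, although the evidence is slight and unquantified. The trouble comes from the preparation, so higher resolving power will not cure it.

**2. What should you do instead?**

Add 33 µL of 100% (w/v) trichloroacetic acid (TCA) dropwise to 100 µL of sample. Leave it on ice for 30 minutes and spin at 10,000 g for 10 minutes at 4°C. Rinse twice with 500 µL of ice-cold acetone, spinning at 16,000 g for 5 minutes at 4°C each time, then air-dry and redissolve. TCA keeps H1 but also favors it, so the resulting ratios do not describe your starting mixture.

**3. Could you justify keeping acetone?**

You could split one sample between both methods, run the input, pellets and supernatants on a gel, and take intact spectra of both pellets. Accept acetone if H1 survives and no satellites appear. Without that result, use TCA.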